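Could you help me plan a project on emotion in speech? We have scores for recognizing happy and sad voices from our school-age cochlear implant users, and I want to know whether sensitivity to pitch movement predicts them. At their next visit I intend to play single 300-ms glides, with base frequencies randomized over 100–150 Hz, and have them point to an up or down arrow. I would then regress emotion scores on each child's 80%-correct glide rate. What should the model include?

Fix the predictor before choosing covariates. Children answering with arrows will partly report whether the sound was high or low, even though you randomize the base. Steep falls begin far above the base range and can attract "up" answers, so accuracy may never settle above 80%. Your regression could then reflect listening strategy as much as sensitivity. A constant bias parameter will not help, because the bias changes with the sound.

1. Replace the arrows with an odd-one-out game. For each trial, choose one base from 100–150 Hz and synthesize a rise and a fall between that base and base × 2^(rate × 0.3). Sharing this range removes most of the height effect.

2. Play one at random as the model, then its twin and its reversal in shuffled order. The child picks the mismatch. Leave 300-ms gaps and limit level variation to ±3 dB.

3. Train at 11 octaves/s until 16 of 20 answers are right. After several failed blocks try 21, and stop if that fails too.

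4. Mix rates doubling from 0.17 to 11 octaves/s, ten trials per direction at each, then recenter on the child's transition. Expect thresholds around 2.5, with a wide spread. The evidence for that value is slim, so review your first sessions.

5. Fit trial-weighted Weibull curves against log rate for each target direction. Put Gaussian priors of 50 ± 10% on the floor and 0 ± 30% on lapses, since many children never approach perfection.

6. Define threshold by d′ = z(P_rising) + z(P_falling) = 0.77, applying the inverse normal z to fitted accuracies. Report that definition.

7. Examine each direction for leftover height effects, namely opposite trends with base frequency or poorer scores on the steepest falls.

8. Regress emotion scores on log threshold, with age as a covariate. Report children whose curves never cross as unmeasurable and show their emotion scores too, since silently dropping them could distort the association.

Any association will concern telling glides apart, which need not involve knowing their direction.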